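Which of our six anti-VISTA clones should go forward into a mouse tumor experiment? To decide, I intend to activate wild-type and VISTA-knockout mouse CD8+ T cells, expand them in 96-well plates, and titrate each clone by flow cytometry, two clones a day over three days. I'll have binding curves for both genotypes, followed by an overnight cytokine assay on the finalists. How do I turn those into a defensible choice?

Your ranking depends first on whether the wild-type cells still display VISTA. In 96-well plates, activated mouse CD8+ cells lose it within 24 hours of being diluted below about 3 × 10⁶/mL, while dense cultures keep it for 72 hours or longer. After an ordinary expansion split, an excellent clone could stain both genotypes alike and do nothing in your cytokine assay.

1. Reseed both genotypes at 3 × 10⁶ live cells/mL and never split below that. Activate more cells at the outset if numbers are tight. Using 200 µL gives 6 × 10⁵ per well, which is a sensible start, though not a proven optimum.

2. Follow viability and medium color, and feed by partial exchange. Save some used medium whenever you reseed. Why density matters is unresolved. If conditioned or oxygen-poor medium is responsible, fresh medium could lower VISTA even in crowded wells, so stain again the day after a feed or wash.

3. Before each session, test the cells with an already validated anti-VISTA antibody, a viability dye and your knockout control. If the wild type is negative, review the stain, activation and earlier splits before judging any candidate.

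4. Run the cytokine assay at the same high density in every group. Include untreated wells to stain at harvest, since a lack of response means little if the target has gone. Leave any unavoidable dilution to the last moment and keep the assay brief, bearing in mind that no safe interval is established.

5. If you need fewer cells per mL or a different vessel, divide a positive batch between that format and dense 96-well culture in its own medium. Compare signal above background at 24 hours and at the endpoint. Switch if yours matches a clearly positive reference, stay dense if yours is dimmer, and return to step 3 if the reference fades. This reveals loss without identifying its mechanism.

Then shortlist clones by binding above the knockout background, and advance the finalist that performs best on cells with confirmed VISTA.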